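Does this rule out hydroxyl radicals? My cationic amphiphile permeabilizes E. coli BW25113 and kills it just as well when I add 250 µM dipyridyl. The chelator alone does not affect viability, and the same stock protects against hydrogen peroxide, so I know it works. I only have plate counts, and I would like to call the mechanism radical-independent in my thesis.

Not yet, because neither control tests the combination. Otherwise harmless dipyridyl can boost radical signal, DNA breaks and killing by a membrane-active compound. Reports are mixed, so check yours.

Measure counts and hydroxyphenyl fluorescein fluorescence for solvent and amphiphile at 0, 250 and 500 µM dipyridyl, with three independent cultures and no-dye controls. Continued killing argues against a requirement for radicals only if the co-treated signal returns to baseline. Then compare aerobic and anaerobic killing and fluorescence without chelator. Until then, your thesis should leave the question open.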